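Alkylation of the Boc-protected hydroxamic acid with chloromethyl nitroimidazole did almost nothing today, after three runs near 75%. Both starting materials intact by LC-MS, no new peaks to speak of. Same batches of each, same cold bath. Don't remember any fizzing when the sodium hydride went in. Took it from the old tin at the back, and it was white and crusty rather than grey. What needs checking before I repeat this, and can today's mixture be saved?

Your sodium hydride is almost certainly dead. Moisture turns it into white, crusty hydroxide and carbonate, which explains the missing fizz. With both starting materials intact, the mixture is probably saveable.

- Get a fresh tin, or the one from your good runs. Test a few milligrams in dry THF under nitrogen with a drop of isopropanol, which should bubble promptly.
- Check that the solvent is dry, especially if that bottle changed too. Wet solvent also fizzes with good hydride, so bubbles alone don't prove deprotonation.
- Rerun the LC-MS just before the rescue, because hydroxide can slowly cleave your substrate or hydrolyse the chloride.

If it's still clean, cool under nitrogen and add your usual charge of good hydride in small portions, with a vent. Follow your normal temperature profile and check after an hour. Avoid a large excess or heating, particularly in DMF or DMSO, where sodium hydride can run away.

If you normally deprotonate before adding the chloride, try a tenth of the mixture first. Should that darken or give byproducts, quench the bulk cold with ammonium chloride, extract, and recover both starting materials by column.

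Label the old tin for reactive waste, since live hydride may remain under the crust.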